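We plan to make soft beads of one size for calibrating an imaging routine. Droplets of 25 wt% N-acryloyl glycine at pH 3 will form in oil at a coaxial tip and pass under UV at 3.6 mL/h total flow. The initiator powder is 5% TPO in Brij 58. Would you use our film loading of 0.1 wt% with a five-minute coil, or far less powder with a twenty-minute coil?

Your first option buys speed with a large dose of an additive that is also present during an earlier, delicate step. Useful output often peaks at a modest dose, because a surplus does little for its intended job while its side effects keep growing. People who capture RNA on beads meet this pattern: extra beads can sharply reduce their signal, possibly by hindering the digestion that releases the product.

Your surplus would be initiator powder, and your vulnerable step is drop formation. Nineteen parts in twenty of that powder are surfactant, which lowers the tension between water and oil and probably pushes the tip toward jetting. At 0.1 wt%, expect undersized beads with diameters far too scattered for a calibration standard.

Take the longer coil and start at 0.001 wt% of whole powder, which cures this monomer at 25 wt% in about 20 minutes of UV. Disperse 10 mg in 10 g of water, then use 10 mg of this stock per gram of aqueous phase. At your flow, you need 1.2 mL of illuminated FEP tubing. Measure about 100 beads in oil, looking for a coefficient of variation under 10%, and confirm the cure by FTIR. If you see debris or turbidity, extend the exposure before adding powder.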